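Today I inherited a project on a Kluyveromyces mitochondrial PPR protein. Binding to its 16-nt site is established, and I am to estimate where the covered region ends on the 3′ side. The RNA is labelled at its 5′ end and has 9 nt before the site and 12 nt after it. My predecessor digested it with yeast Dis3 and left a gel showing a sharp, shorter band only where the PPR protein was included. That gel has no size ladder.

A hasty answer would equate the end of that fragment with the end of the recognition site, placing it a few nucleotides too far downstream. The nuclease stops short of the site, so I need both an accurate length and an allowance for the gap.

Does the tail need rethinking? It would if this were a first test with PNPase, which can load on a tail and degrade through a bound site. I would then end the RNA 0–1 nt after the site and score intact RNA. But the enzyme here is Dis3, and it is visibly stopping. Mapping needs a tail to trim, so I will keep this substrate and proceed normally.

1. I will preincubate trace labelled RNA with protein for 20 minutes on ice, using several doses around 1 µg in 15 µL.

2. I will prepare untreated RNA, a protein-only sample to reveal contaminating nucleases, and a digest with BSA in place of the protein. A similar nonbinding RNA will test specificity.

3. I will digest with Dis3 under the conditions that gave the original band, then run everything on a denaturing gel beside a single-nucleotide ladder with matching end chemistry.

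4. I will accept the band if it needs both Dis3 and the PPR protein, strengthens with dose, and has no counterpart on the nonbinding RNA.

5. I will compare its length with the 5′ flank plus the site plus 3–5 nt. That predicts 28–30 nt from this 37-nt RNA. Subtracting 9 from the measured length gives the stop position counted from the start of the site.

6. Stalling results differ between labs, and that allowance has thin support, so I will run a time course to check that the stop holds its position.

My report will give the measured stop and the inferred site edge separately, both as findings in vitro.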